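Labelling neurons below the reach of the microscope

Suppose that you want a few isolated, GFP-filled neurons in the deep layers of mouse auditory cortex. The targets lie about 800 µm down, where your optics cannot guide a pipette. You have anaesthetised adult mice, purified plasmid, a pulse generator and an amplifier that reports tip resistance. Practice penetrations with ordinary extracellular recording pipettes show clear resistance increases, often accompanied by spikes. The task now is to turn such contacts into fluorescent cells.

Most people would dissolve the plasmid in saline or artificial cerebrospinal fluid. These detect cells normally, yet may label none. Electroporate with internal solution instead: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm), containing 50–300 ng/µl plasmid. Stop advancing when resistance rises 8–10%, and confirm silent neurons by evoking spikes before delivering the train. The evidence for this solution comes from one laboratory, so check expression in two or three brains before scaling up.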